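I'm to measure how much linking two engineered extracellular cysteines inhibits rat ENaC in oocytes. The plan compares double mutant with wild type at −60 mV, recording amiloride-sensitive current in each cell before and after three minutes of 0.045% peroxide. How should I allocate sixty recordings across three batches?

Uneven expression isn't my worry, since each cell supplies its own baseline. But we would credit a treatment's whole effect to one intended action. If it also hits something similar that pushes the readout the same way, replication just sharpens an inflated number. Clodronate liposomes aimed at a mouse's abdominal macrophages also kill liver macrophages, so one population can be blamed for losing both.

Here the extra target is an unpaired engineered cysteine, which wild type lacks. In mouse ENaC, peroxide can inhibit strongly through one such residue, beyond rescue by DTT, making the link look too powerful. For rat, that's a suspicion to test before allocating everything.

Batch one will therefore cover wild type, both single mutants and the double. Some cells get peroxide, a wash and 10 mM DTT. Others get 1 µM copper sulfate for 40 seconds, which can link the mouse pair without inhibiting controls. If copper's effect is confined to the double, survives washing and reverses with DTT, I'll spend the remaining batches on copper, keeping all four constructs.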